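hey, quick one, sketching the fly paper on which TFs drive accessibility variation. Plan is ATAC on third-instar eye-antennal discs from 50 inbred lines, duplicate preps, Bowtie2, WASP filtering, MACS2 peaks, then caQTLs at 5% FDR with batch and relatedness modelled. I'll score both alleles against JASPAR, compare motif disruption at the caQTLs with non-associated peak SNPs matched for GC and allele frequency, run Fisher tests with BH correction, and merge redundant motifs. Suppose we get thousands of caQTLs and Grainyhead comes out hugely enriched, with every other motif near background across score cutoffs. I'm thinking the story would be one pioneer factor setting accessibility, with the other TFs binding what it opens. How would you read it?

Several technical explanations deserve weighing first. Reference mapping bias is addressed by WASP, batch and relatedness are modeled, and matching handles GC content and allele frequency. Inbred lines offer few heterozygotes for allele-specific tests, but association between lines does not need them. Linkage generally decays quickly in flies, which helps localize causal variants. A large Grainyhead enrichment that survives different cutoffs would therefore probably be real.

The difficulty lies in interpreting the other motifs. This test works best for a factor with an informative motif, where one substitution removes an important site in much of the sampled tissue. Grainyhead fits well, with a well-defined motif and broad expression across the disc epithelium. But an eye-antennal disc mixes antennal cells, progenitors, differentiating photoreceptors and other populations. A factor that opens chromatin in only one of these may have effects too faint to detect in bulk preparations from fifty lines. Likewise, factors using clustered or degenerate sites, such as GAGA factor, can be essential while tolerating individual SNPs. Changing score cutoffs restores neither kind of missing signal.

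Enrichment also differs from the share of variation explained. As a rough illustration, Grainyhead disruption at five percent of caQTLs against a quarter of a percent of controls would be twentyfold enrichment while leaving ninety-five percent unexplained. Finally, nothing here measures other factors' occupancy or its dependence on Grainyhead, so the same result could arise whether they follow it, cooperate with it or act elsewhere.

Could other factors be hiding among the caQTLs already detected? A photoreceptor factor might explain many of those in photoreceptor regions but a tiny share of the total, with nonfunctional matches elsewhere swamping its enrichment. A flat pooled result is therefore expected even if it opens chromatin.

Before writing the one-factor story, repeat the Fisher tests within each cell type's accessible regions, defined from single-cell ATAC of the same tissue and stage. Draw both caQTLs and control SNPs from each set, because restricting only the caQTLs would rediscover that cell type's usual motifs. Apply BH correction across all motifs and sets, retaining the pooled test for broad factors such as Grainyhead. This cannot recover effects undetected in bulk, so motifs that stay flat would still not be proven followers.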